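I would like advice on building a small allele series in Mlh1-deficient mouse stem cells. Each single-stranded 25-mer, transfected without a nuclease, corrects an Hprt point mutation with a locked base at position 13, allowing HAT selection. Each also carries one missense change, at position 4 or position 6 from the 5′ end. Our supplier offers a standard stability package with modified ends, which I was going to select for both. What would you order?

I recommend replacing the end package with three phosphorothioate linkages directly 3′ of each missense base. For a change at k, they span k to k+3. Order 4–5, 5–6 and 6–7 for the first oligo, and 6–7, 7–8 and 8–9 for the second. Leave the missense bases as DNA and the remaining backbone unmodified.

End protection guards against enzymes that nibble from a terminus. Your 5′ arm, however, seems to be cut internally once it has paired with its target. The Hprt correction survives while the missense change falls away, so most HAT survivors would lack your allele. A locked 5′ terminal base may give more colonies without improving that proportion. Keep the block against the mutation, because any gap leaves bonds where the two changes can be separated.

The rescue has only been shown for position 5 at one reporter, so test each design beside an unprotected version. Score colony yield times the double-edited fraction. Use that fraction to size the screen: five clones with 95% probability take about ten picks at 70%, or eighteen at 45%.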